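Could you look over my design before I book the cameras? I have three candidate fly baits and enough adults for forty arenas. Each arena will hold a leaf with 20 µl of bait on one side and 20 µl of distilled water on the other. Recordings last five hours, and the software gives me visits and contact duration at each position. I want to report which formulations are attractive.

I would reallocate those arenas among four pairings: each bait against plain agar, and agar against water. Flies can spend far longer at foodless gel than at water, sometimes about as long as at bait, so your design could flatter all three candidates.

Use only agar and water, dispensed at 20 µl, and confirm without flies that the droplets stay raised for five hours. Randomise positions and analyse each pairing separately, with arenas as replicates. Judge candidates by their bait-to-agar ratios. Evidence for this effect is limited, and the fourth pairing measures it in your flies.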